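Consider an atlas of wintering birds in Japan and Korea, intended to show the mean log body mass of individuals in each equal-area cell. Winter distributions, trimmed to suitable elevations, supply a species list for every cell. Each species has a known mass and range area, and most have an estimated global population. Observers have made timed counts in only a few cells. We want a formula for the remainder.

Let a cell contain S species with log masses t and local abundances n. An observer tallying individuals obtains M = Σnt/Σn. Taking covariance across species with divisor S gives Σnt = S[mean(n)mean(t) + cov(n,t)], so

M = Σt/S + cov(n,t)/mean(n).

When local abundance is unrelated to mass, the last term has no consistent sign, and Σt/S estimates M with little bias.

Now substitute w, global population divided by range area, for the unknown n:

M(w) = Σt/S + cov(w,t)/mean(w).

This helps only if the new final term tracks the true one. But w is a range-wide average that varies enormously among species, so a few birds, possibly rare in this cell, determine the adjustment. It readily adds more error than it removes.

Hence map Σt/S, including species without population figures. The assumption has support mainly from North American winters, so check within-site correlations of log n with t. Regress mapped values on effort-corrected M at dispersed, held-out sites, expecting slopes well below one. Prefer w only if R² and slope justify it on the same species lists.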